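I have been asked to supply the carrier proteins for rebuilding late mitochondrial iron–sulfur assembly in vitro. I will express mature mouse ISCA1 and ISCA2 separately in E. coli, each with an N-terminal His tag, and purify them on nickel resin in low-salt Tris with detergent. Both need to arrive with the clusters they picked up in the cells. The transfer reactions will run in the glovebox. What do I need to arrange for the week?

My instinct is to book the box for everything, but that could cost me the ISCA1. ISCA2 purifies anaerobically with its cluster, whereas this ISCA1 can precipitate there. Perhaps their clusters respond differently to redox conditions, or perhaps ISCA1 is barely soluble and changes in temperature, timing or concentration tip it over. I have no reason to favor either.

Purified in air, ISCA1 keeps nearly one [2Fe–2S] cluster per dimer and still donates it in anaerobic assays, so my reactions can stay in the box. Any [4Fe–4S] acceptor will need a reductant such as DTT.

I should grow extra ISCA1 culture, since its solubility varies and I may get about an eighth of the ISCA2 yield. I want to see bands at 320 and 420 nm, with just under one iron and one sulfide per monomer. Labs disagree about ISCA1 loading and transfer, so I will also try my batch on apo-ferredoxin before building anything around it.

I will book the box for ISCA2 and the reactions, and make ISCA1 at the bench.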